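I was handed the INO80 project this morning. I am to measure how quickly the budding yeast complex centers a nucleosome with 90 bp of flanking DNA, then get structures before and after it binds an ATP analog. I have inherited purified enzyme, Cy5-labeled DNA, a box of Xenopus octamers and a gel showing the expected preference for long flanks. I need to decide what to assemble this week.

Those octamers are tempting, but my enzyme comes from yeast. On frog histones I should expect sliding some forty to fifty times slower, and two structures that misleadingly look the same. The inherited gel cannot reassure me, since flank preference survives the mismatch.

So I will express yeast H2A, H2B and H3, and borrow only H4 from Xenopus, which makes little difference to this enzyme. I will time both kinds of nucleosome on identical DNA, with saturating enzyme at 10°C. The yeast version then goes onto grids, with and without analog.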